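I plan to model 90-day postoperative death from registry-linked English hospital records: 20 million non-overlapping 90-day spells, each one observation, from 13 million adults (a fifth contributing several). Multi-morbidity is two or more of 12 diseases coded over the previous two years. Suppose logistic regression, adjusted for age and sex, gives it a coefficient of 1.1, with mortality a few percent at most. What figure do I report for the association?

Let's follow a patient from the operating theatre to the coefficient. The operation opens a 90-day spell, and a death in that window reaches us through the registry, whether it happens in hospital or at home. Because spells don't overlap, that death can't be counted against two operations. We lose a few deaths through emigration or failed linkage, but losing the same small fraction in both groups barely moves a ratio. The losses would have to be large and uneven to matter, which is unlikely with national registration.

A survivor can come back and open another spell. Does that distort things? We have about 1.5 spells per person, so frequent patients carry more weight, but that is appropriate for risk per surgical spell. Any dependence between spells mainly affects the standard error. Even doubling it would leave a very narrow interval with 20 million observations.

Next we follow the diseases. They reach our dataset only if someone coded them in the previous two years, so illness managed entirely in general practice gets left behind. Some multi-morbid people will therefore sit in our comparison group. That could matter for a claim about all clinically present disease, but our exposure is explicitly coded multi-morbidity, and we can simply label it that way.

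Finally, the model turns these records into a difference in log odds. We exponentiate 1.1 and get 3.00. With mortality this low, the risk ratio is close: a baseline risk of 1% becomes about 2.9%, and 2% becomes about 5.8%.

So we report an age- and sex-adjusted odds ratio of 3.0 for 90-day postoperative death, comparing spells with and without recorded multi-morbidity. We add a 95% confidence interval from patient-clustered standard errors, and describe the association as about three times the odds of death.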